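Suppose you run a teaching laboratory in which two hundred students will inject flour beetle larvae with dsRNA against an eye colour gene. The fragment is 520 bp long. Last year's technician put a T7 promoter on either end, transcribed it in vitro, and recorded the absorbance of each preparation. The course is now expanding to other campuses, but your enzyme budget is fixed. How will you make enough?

Begin with the template, because that is where the large gain lies. On last year's design, polymerases travel toward each other along the same DNA. We infer that they interfere. Send them apart, each through its own copy of the fragment, and you can expect about three to seven times as much duplex.

Draw this with me from left to right. First come three terminators, say T7, rrnB T1 and T7, set to stop leftward transcription. Next draw the fragment, with sense on top, and then a T7 promoter pointing left. That half makes antisense RNA. Leave about 225 bp of spacer, since there is no clear reason to go longer. Now draw a promoter pointing right, the fragment again, and three rightward terminators. That half makes sense RNA.

Should you flip the second fragment? No, because both halves would then make the same strand. Direct repeats can trouble gene synthesis, so assemble the halves separately if necessary, and check that your clone retains both.

At the bench, cut the backbone, leaving the terminators attached. Use 250 fmol of template in 20 µL, and allow two hours at 37°C. Treat with DNase and RNase T1, then purify. Terminators leave ragged single-stranded tails, and their purity benefit depends on trimming those away. Cutting at the outer fragment ends for run-off would keep the layout's advantage, but give more apparent multimers.

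Only now should you read the absorbance. Multiply A260 by 46.5, by the dilution factor and by the volume in millilitres to get micrograms. On a native gel, look for slower multimers and shorter duplexes, and estimate the full-length fraction. Divide the mass you need by your pilot's full-length yield per millilitre to get the production volume.

Do run that pilot, because the evidence spans few targets and one set of conditions. And remember that inside E. coli, inward-facing promoters do somewhat better at this length.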